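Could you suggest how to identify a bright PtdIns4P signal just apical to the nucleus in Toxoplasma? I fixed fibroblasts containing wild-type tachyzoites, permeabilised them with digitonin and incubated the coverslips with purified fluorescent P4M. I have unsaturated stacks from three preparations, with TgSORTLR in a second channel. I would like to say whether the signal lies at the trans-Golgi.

Ordinary colocalisation will answer this. An apical P4M spot is suspect when living parasites express a lot of the probe, because it can disturb granule maturation and create a cluster of cargo vesicles. Your parasites first met P4M after fixation, when trafficking had already stopped. It could not have built such a cluster, so you have no need for an expression series or a weaker binder.

Check channel alignment and bleed-through, then subtract background. Outline individual parasites without using the P4M spot to choose them, and calculate the Pearson correlation between P4M and TgSORTLR within each outline. Draw line profiles through the signal to see whether the peaks coincide or sit side by side. Summarise each preparation separately, treating the three as your replicates.

As with any stain, include a specificity control, for which purified P4M K568A at the same concentration is suitable. If the signal depends on binding and coincides with TgSORTLR, report PtdIns4P labelling at the trans-Golgi. State your fixation and detergent conditions, since they affect which membranes are preserved and accessible.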